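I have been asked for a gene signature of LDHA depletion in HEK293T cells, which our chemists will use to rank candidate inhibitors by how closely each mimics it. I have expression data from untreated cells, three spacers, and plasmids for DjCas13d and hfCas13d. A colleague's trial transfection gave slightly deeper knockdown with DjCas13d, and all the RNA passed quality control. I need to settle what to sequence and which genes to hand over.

An expression profile after Cas13d knockdown records two things: the response to losing the target, and the cutting of bystander RNAs by enzyme that the target has activated. More target means more active enzyme. Against abundant transcripts, DjCas13d can move hundreds of genes up and down while rRNA looks intact, so our chemists could end up ranking compounds against an artifact. Non-targeting guides never activate the enzyme and cannot correct this.

I will therefore look up LDHA first. If it is in the top 5% of transcripts, as I expect, I will sequence hfCas13d with targeting and non-targeting guides. It usually depletes about as well and disturbs far fewer genes, which outweighs a few points of knockdown.

Results are mixed between labs, so I will check with an untargeted fluorescent reporter at 24 to 48 hours. For each enzyme, I will divide its signal with the targeting guide by its signal with the non-targeting guide. Ratios reproducibly below one suggest bystander cutting. Even with normal ratios, I will confirm the leading signature genes by siRNA.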